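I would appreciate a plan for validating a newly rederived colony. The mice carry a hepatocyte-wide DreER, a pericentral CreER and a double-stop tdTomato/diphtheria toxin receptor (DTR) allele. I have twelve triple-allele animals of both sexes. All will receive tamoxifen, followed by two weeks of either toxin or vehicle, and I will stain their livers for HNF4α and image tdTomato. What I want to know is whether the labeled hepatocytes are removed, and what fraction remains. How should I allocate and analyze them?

Your toxin-versus-vehicle design answers this question. I would ask for broad-driver plus DTR littermates if you were attributing tissue damage to the loss of these cells. In the Alb-Dre/p16-Cre system, that genotype acquires very mild fibrosis over four weeks of CCl4, tamoxifen and toxin, and a control without the broad driver misses it. Your outcome, however, is the disappearance of labeled cells. For that you need equally labeled mice that never receive toxin.

1. Confirm all three alleles in each animal. Randomize six mice to each arm, balancing sex and litter as far as you can.
2. Give everyone the same tamoxifen course and the same interval before dosing begins, so that the arms start with comparable labeling.
3. Inject toxin or vehicle on the same days, by the same route and at the same volume per body weight. Monitor weight and condition under your approved protocol.
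4. Collect all livers at the same interval after the last injection. Sample the same lobes, and fix and stain both arms together.
5. Code the slides and keep the imaging settings constant. Choose fields systematically without looking at the red channel, covering whole lobules so that pericentral regions are equally represented.
6. Count tdTomato-positive, HNF4α-positive cells and divide by all HNF4α-positive cells. Require an intact nucleus, so that fluorescent debris is not counted as a survivor.
7. Pool the fields to obtain one labeled fraction per mouse. The mouse is your unit of replication.
8. Divide the mean fraction in the toxin arm by the mean in the vehicle arm to estimate the proportion remaining. Clearance is 100 × (1 − that ratio) percent. Plot every animal and give a confidence interval.

Decide beforehand how much clearance you need to accept the colony, and go ahead with the twelve mice you have.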